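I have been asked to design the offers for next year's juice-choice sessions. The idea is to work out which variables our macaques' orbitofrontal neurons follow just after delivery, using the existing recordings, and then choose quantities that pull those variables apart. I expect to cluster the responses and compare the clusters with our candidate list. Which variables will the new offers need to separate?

Anything I drop now may stay confounded all next year, so the length of my shortlist matters. I am tempted to use whichever subset maximises adjusted mutual information (AMI) with the clusters. But with data like ours, that peak, leaving aside two-cluster solutions, holds around half the variables that regression finds, and their identities differ too.

I can't call either answer the truth. The real number is unknown, and the two analyses pool and stop differently. What I can use is AMI's ranking within a size, and the fact that the methods agree when AMI is given regression's count.

So I will run regression on the same responses, stopping when another variable explains less than an extra 5% of them. I will also tabulate AMI's best subset at every size and mark the peak.

Am I concluding anything about the number itself? If I were, I would first try both methods on simulated responses with planted variables. I only need a shortlist, so I will design the offers around AMI's best subset at regression's count.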